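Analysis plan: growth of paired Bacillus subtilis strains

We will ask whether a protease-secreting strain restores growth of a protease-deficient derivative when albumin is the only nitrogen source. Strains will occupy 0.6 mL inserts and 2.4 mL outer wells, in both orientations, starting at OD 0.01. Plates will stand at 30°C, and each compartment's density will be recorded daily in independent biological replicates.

Orientations will be analysed separately, because pooling them would average different population compositions. We will calculate the non-producer fraction as f = DnVn / (DnVn + DpVp), using the densities (D) and volumes (V) of non-producers (n) and producers (p).

Producers outside give f = 0.2, where we expect rescue. Producers inside give 0.8, where nutrient withdrawal by non-producers may prevent measurable growth of either strain.

The primary outcome will be plateau yield, summed as density times volume. Non-producer fitness, final f over initial f, will be secondary. Incubation will initially last nine days and continue for unfinished curves. Flat curves will not be scored as death, since starved cells sporulate.

Suppression will be inferred only if producers grow less opposite mutants than opposite cell-free medium. Mutants alone on albumin will test enzyme dependence, and three-day glutamate pairings will verify that both strains can grow.

The Bacillus evidence is narrow, and mixtures of other organisms sometimes equal or outyield producers. We will therefore also vary f from 0.1 to 0.9 at three albumin concentrations, keeping producers in the insert.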